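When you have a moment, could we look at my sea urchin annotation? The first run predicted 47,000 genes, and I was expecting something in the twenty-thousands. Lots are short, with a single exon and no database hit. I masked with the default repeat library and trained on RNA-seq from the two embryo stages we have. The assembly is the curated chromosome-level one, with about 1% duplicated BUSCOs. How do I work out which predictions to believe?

Most of the excess is probably unmasked transposons, since default libraries cover sea urchin repeats poorly. I'd remask and rerun before judging individual genes. Your low BUSCO duplication makes retained haplotypes unlikely.

1. Build a library with RepeatModeler2, remove entries matching real host proteins, and soft-mask with RepeatMasker. If the suspect genes largely overlap the new repeats, you have your main cause.
2. Rerun with BRAKER3, using your RNA-seq plus metazoan OrthoDB and other echinoderm proteins. This helps with the other likely causes, spurious ab initio calls and split genes, by covering genes your embryos don't express.
3. Trust models with transcript support, a good homologue or a non-transposon Pfam domain. Set aside those with transposon domains or over half their coding sequence in repeats, along with single-exon models lacking any support. Keep these in a low-confidence file.
4. Run protein-mode BUSCO before and after filtering. A drop of more than about one percentage point suggests you've cut too hard.

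If the count stays high, look for adjacent models matching successive parts of one purple urchin protein, which indicates split genes. Adult tissue RNA-seq or Iso-Seq is the best remedy.

Don't discard genes just for being single-exon or silent in embryos. Urchins have large real families, including Toll-like receptors and many GPCRs, that fit that description, and these can also end up in your repeat library by mistake.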